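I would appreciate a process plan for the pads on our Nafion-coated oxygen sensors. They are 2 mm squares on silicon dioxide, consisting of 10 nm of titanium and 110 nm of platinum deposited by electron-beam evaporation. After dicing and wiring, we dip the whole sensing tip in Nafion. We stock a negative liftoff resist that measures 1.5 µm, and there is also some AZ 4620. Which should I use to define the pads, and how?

The usual approach is to choose resist several times thicker than the finished film, and its flaw is that some films arrive much thicker than they finish. Nafion spun from a dilute dispersion begins as tens of micrometres of liquid, which can submerge low walls and dry as a continuous sheet. For lifting off that coating, 15–20 µm resist is a sensible start.

Your pads, however, are evaporated. The metal condenses directly as a solid, and the Nafion goes on only after the resist has gone. Your 1.5 µm resist is over twelve times the 120 nm stack, so use it in the ordinary way.

1. Clean the wafer and bake it dry.
2. Spin and soft-bake the liftoff resist according to its data sheet.
3. Expose, post-exposure bake and develop using the supplier's conditions for an undercut. The overhang keeps metal in the openings apart from metal on top.
4. Inspect the openings, then remove any residue with a brief oxygen plasma.
5. Evaporate the titanium and platinum without breaking vacuum, with the wafer facing the source squarely. Platinum evaporation gives off considerable heat, so cool the holder or pause as needed to protect the resist.
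6. Soak in the recommended remover until the unwanted metal floats free, agitating gently if necessary.
7. Transfer to fresh remover, rinse with isopropanol and blow dry. Keep the wafer wet between baths so that flakes do not stick.
8. Profile several pads for a step near 120 nm, inspect their edges, and confirm that neighbours are electrically isolated.
9. Dice, wire and dip as planned.

If you find upright metal fences at the edges, check the undercut, deposition angle and heating. The AZ 4620 would add baking and developing time without any benefit for this layer.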